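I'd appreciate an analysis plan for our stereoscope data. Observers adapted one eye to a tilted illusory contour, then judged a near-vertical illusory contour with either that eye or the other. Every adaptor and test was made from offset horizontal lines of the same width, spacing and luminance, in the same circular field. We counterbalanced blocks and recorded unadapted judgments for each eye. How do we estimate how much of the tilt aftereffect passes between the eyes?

The ordinary interocular transfer ratio will serve. Such ratios become misleading when the background changes in just one condition, as when a line-filled adaptor is followed by a bar on bare gray. That change can reduce the aftereffect by itself. Your displays all contain the same line field, whichever eye is tested, so you can analyze the data you have.

First, fit P(clockwise) = 1/(1 + exp(−a(x − b))) for each observer, tested eye and adaptation state, with x as contour angle. The parameter b is the angle that looks upright.

Next, subtract each eye's unadapted b from its adapted b. If you used both adapting directions, align the signs so that repulsion is positive.

Then calculate percentage transfer as 100 times the other-eye shift divided by the same-eye shift. Confirm that the denominator is comfortably above zero, since the ratio is otherwise unstable.

Finally, report both shifts in degrees beside the percentage, with confidence intervals that preserve the pairing within observers.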